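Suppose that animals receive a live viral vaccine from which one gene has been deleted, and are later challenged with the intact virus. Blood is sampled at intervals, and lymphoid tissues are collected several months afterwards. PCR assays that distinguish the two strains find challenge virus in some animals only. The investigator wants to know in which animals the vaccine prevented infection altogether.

Three histories are possible. The virus may have spread freely, infected cells and then been contained, or never gained a foothold. PCR measures genomes present at sampling, so the last two histories can look identical.

Separating them requires something durable that only challenge infection supplies. Call the deleted protein X. Shared proteins could come from either virus, but X must come from the challenge. Cells that made X may leave protein in tissue and prime T cells that outlast it.

Two measurements follow. First, stimulate lymph node cells with X peptides that the vaccine cannot encode, and calculate net response = stimulated cytokine-positive percentage − medium-only percentage. Second, stain lymphoid tissue for X and score it blind. Check both against vaccinated, unchallenged animals, since supporting evidence is sparse and error rates are unknown.

Challenge viraemia then means overt infection. Reproducible traces without viraemia mean probable controlled or cleared infection, which is reported separately. Valid negatives throughout, without an antibody boost, mean only that no evidence of infection was found. The argument fails if the vaccine has repaired its deletion.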